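For about six hours after live yeast land on cultured gut cells, electrical resistance across the layer rises. This looks like tighter sealing between cells, but harmless and pathogenic yeasts both cause it, possibly because the yeast themselves obstruct the current.

In marrow cultures, mast cells glow dimly with antibodies meant to identify other blood cells. Beside a sample lacking those antibodies, they look positive. Yet antibodies against irrelevant targets stain them too.

In both cases, something that a whole class of materials does is read as a specific action.

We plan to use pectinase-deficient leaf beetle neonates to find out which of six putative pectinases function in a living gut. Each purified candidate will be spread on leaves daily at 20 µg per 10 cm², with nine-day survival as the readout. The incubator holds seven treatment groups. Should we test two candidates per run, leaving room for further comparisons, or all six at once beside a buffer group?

Match the parts before choosing.

| Addition | Tempting reading | Generic contribution |
|---|---|---|
| Yeast | Tighter seals | Possibly physical obstruction |
| Antibody | Marker present | Nonspecific binding |
| Candidate enzyme | Pectin digested | Probably accessible food |

Against buffer alone, even a functionless candidate could pass. The yeast problem calls for a different readout, but here, as with antibodies, matched controls let us keep ours.

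Test two per run. Larvae that extract leaf nutrients poorly gain some survival from even minute amounts of exposed protein, active or boiled. Use six groups: the two candidates, a boiled and verified inactive sample of each, serum albumin, and buffer. Match all protein masses and the wetting agent. Allow enough larvae for boiled and albumin groups that sit between buffer and full rescue, and accept a candidate only if it outperforms both its boiled counterpart and albumin.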